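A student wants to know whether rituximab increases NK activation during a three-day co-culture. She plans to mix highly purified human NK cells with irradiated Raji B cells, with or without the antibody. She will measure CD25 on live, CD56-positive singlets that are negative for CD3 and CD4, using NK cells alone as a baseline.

**1. When does a gate like hers discard real NK cells?**

It does so after culture with activated CD4 T cells, which leaves some NK cells staining for CD3 and many staining faintly for CD4.

**2. Can that happen in her wells?**

No. Her purified NK cells meet only Raji cells, which have no CD3 or CD4 to pass on.

**3. How should she identify her NK cells?**

She needs no tracking dye. She should apply her planned gate to every condition and compare CD25 with and without rituximab.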